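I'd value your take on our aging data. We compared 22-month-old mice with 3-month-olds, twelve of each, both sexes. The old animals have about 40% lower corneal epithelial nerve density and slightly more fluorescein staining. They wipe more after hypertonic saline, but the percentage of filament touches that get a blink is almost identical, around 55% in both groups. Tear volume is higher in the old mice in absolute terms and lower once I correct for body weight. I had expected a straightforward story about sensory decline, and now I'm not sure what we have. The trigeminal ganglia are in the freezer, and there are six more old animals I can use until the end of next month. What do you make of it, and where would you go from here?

My best reading is nerve loss with altered function in the surviving fibers. Extra wiping could reflect sensitization or easier saline penetration through leaky epithelium, and one filament cannot establish normal touch sensitivity. I wouldn't claim tear deficiency, since tears needn't scale with weight. Report absolute values, then model weight and sex as covariates.

1. Check whether wiping tracks staining within each age group, which would favor a barrier explanation.
2. Test the six alongside young controls with graded filaments, sham approaches and, on separate days, cooling and capsaicin. Film the touches and score blinks during pressure and on release separately. Pooling them can hide a reduced response in tear-deficient rats, though this may not apply to old mice.
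3. Retrogradely label their corneal neurons a week before collection, then stain for TRPV1, TRPM8 and ATF3.
4. Let those results guide qPCR on the frozen ganglia, remembering that corneal neurons are so few that real changes may be diluted away.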